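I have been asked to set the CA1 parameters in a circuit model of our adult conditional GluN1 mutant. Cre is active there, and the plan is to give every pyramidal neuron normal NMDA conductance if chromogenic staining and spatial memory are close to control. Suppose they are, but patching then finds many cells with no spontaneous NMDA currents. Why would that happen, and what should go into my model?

That combination does occur. In adult CA1 of one line, with one probe, roughly half the pyramidal cells lack detectable events despite reassuring staining and memory. I can't name the cause. Expressing neighbors might conceal deleted cells, small currents might go undetected, or loss might advance after staining. None has been demonstrated.

I therefore need our own cell counts, from several mutants and floxed littermates, recorded blind at the staining age. This is the advised approach, though it lacks comparison with an independent single-cell deletion readout.

I'll request −77 mV, no magnesium, 15 µM glycine, 12.5 µM gabazine, 1 µM CGP55845 and 100 µM ZD7288. Clear events that all disappear in 20 µM NBQX mean negative. Slow survivors abolished by 50 µM D-AP5 mean positive.

Before zeroing any conductance, I need evoked responses with and without NBQX, ahead of D-AP5. AMPA responses lacking the controls' NMDA component support loss, whereas clear NMDA responses mean overlooked receptors.

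I'll model the confirmed negative fraction across its confidence interval and allow reduced conductance in the remaining cells.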